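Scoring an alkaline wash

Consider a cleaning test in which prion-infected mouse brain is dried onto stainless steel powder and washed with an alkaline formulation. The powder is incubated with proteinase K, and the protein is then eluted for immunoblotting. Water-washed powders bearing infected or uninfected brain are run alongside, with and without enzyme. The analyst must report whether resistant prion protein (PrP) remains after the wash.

Score persistence against the uninfected control. Confirm that both water-washed powders give clear PrP bands without enzyme and that digestion erases the uninfected signal. Then count any PrP surviving on infected powder, including the alkali-washed sample, as resistant.

Do not demand the 6–8 kDa downshift familiar from homogenates. PrP digested on steel can simply fade at its original positions, and rejecting those bands could pass an ineffective wash. This behavior has been characterized under few conditions, so use the water-washed infected powder to establish your own system's pattern.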